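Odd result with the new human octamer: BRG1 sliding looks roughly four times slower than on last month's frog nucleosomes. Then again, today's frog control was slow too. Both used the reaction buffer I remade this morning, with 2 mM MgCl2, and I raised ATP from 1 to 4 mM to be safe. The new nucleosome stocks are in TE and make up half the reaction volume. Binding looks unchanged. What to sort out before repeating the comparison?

My best bet is too little free magnesium. ATP binds Mg2+ about one to one, and standard TE at half the volume adds 0.5 mM EDTA. That leaves 1.5 mM magnesium for 4 mM ATP, so free Mg2+ falls to tens of micromolar, which could slow BRG1 without changing binding. With the frog control also slow, you have no evidence yet of a species difference.

Run a short time course on frog nucleosomes under these conditions:

- Repeat today's reaction as the baseline.
- Raise MgCl2 to 6.5 mM with 4 mM ATP. Rescue points to magnesium.
- Return to 1 mM ATP with 3.5 mM MgCl2. If only this works, check that the ATP stock was neutralized, since acidic ATP can overwhelm a weak buffer.
- Use last month's exact conditions, with the old buffer if any remains. If only this works, remake the new buffer, checking pH and salt.

If everything stays slow, try fresh ATP and a new BRG1 aliquot.

For the real comparison, I'd use 1 mM ATP with about 2 mM free Mg2+, and add future ATP as an equimolar mix with MgCl2. Dialyze both nucleosome stocks into the same buffer with 0.1 mM EDTA, and match their DNA, concentration and free DNA content, since free DNA competes for BRG1. Then compare rates side by side in triplicate.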